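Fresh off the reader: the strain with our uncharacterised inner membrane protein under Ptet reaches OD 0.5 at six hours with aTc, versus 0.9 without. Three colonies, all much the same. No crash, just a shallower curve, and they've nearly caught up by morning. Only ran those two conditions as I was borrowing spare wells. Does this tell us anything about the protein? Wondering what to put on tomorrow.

It tells you little about function yet. Three colonies agreeing suggests the slowdown is real, but overproducing almost any inner membrane protein can do this by tying up the membrane insertion machinery. Also, aTc added at inoculation can slow cells carrying even an empty tet vector, while leaving plasmid-free cells unaffected. Catching up overnight fits either, as the uninduced cultures simply reach their ceiling first.

Tomorrow I'd run the following, with three colonies each:

- Grow your strain at 0, 2, 5, 10, 25, 50, 100 and 200 ng/mL aTc, including today's dose if different. Inhibition at low induction is more interesting than inhibition only at the top.
- Put the empty vector through the same series. Equal slowing doesn't clear your protein, as an inhibited control can hide its effect.
- If today's aTc went in at the start, also grow both strains to a cuvette-equivalent OD600 of 0.5, then add today's dose or solvent. This can spare the empty vector, but check that its two curves overlap in your host. Compare doublings over the next two hours.
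- Include an unrelated membrane protein of similar size in the same vector, if you can borrow one, to show what ordinary burden looks like.

Start everything at about OD 0.02, keep the solvent constant, include medium blanks and read every ten minutes. Protect the aTc from light. If wells are scarce again, prioritise your strain and empty vector at zero, a low dose and today's dose, the last added both early and late. For the dose series, compare doubling times, since a single OD mixes up lag and growth rate.

Two or three hours after induction, look at some cells under phase contrast and freeze a pellet for a blot if the protein is tagged. Pronounced filaments, chains, rounding or bulges would give you a lead towards division or envelope synthesis, whereas slight elongation or polar inclusions are common with overexpression alone.

A strong effect at modest protein levels would be worth pursuing, ideally by checking whether mutating a conserved residue abolishes it without lowering expression. If it behaves like the unrelated protein, the deletion phenotype and localisation are better routes to its function.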